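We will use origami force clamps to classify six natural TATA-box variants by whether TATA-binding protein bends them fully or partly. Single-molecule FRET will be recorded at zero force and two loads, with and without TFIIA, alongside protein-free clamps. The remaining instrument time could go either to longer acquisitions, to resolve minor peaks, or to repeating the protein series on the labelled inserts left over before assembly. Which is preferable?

As the core design stands, every sample that contains the active ingredient also contains the mounting. Effects of that combination are then inseparable from effects on the target, and collecting more events only sharpens the ambiguous peak.

For these clamps the ambiguity is real. Protein and origami together yield a population at about E = 0.4–0.5, whose origin has not been explained. In a variant that hardly binds, it could be the largest new feature, and you would classify a nearly inactive promoter as partly bent.

Take the second option. Measure each insert as a free duplex, with and without the proteins, using the buffer, concentrations and burst selection planned for the clamps. Let those data define each variant's peak positions. If middle density is lacking there, but recurs on origami regardless of load, variant or TFIIA, hold its area constant in a three-Gaussian fit and report it as carrier-associated background.

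Do not simply mask that range, since a true bent complex can sit near 0.4. Where a variant shows a middle peak on the duplex too, leave that peak's area free and pursue it as a candidate for partial bending.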